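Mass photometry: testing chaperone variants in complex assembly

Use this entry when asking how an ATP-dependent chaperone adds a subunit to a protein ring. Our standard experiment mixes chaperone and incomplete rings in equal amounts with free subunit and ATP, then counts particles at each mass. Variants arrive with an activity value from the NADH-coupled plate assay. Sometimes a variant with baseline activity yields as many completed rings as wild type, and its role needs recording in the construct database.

Most people would repeat the plate assay and then record "hydrolysis not required". However, that assay sees only released ADP. A chaperone that splits one ATP and retains it as products reads as inactive, yet could complete one ring.

1. Run a single-turnover reaction with alpha-labelled ATP and the ring components, then denature it and separate the nucleotides. This matters most, because it counts bound ADP. Include wild-type and chaperone-free controls.

2. Confirm that the starting rings are incomplete, since finished ones cannot report on the reaction.

3. Incubate each protein with buffer, 1 mM ATP or 1 mM AMP-PNP for an hour, and compare complete/(complete + incomplete). A rise over buffer with AMP-PNP suggests that binding is enough. No rise is inconclusive, as the analogue may fit badly.

4. Count chaperone-bound complete rings as a fraction of all complete rings. An excess with the variant points to defective release.

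5. If only assembly data exist, enter "supports assembly; repeated turnover appears unnecessary", because binding and one cleavage both remain possible requirements.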